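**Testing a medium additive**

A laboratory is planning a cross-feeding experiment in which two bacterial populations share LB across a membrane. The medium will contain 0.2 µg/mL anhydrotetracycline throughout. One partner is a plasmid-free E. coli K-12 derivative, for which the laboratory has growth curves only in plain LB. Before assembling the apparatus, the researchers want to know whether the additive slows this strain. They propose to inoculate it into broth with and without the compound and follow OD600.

The first thing to consider is what the cells carry. In E. coli with a tet-inducible vector, anhydrotetracycline supplied at inoculation can retard growth even when there is no insert. Tests of an expressed protein therefore benefit from postponing induction to about OD600 0.5. This strain has no vector, however, and the question concerns the compound itself. The proposed comparison is the right one, and exposure from the start matches the intended use.

The procedure is as follows.

1. Raise at least three overnight cultures from separate colonies in LB without antibiotic.
2. Dilute each to OD600 0.05 in fresh, warm LB and distribute it between two identical flasks.
3. Immediately add anhydrotetracycline to one flask at 0.2 µg/mL. Give the other an equal volume of solvent, so that the compound is the only difference.
4. Shake the flasks together at the temperature planned for the main experiment. Measure OD600 at once and every 30 minutes for at least four hours, diluting samples as needed to stay within the instrument's linear range.
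5. Plot ln(OD) against time and fit the linear region. Its slope is the growth rate, µ, and the doubling time is ln(2)/µ.
6. For each pair, calculate µ(treated)/µ(solvent), and report the mean with a confidence interval. Note any difference in lag.
7. Examine both cultures under a microscope, since filamentous cells make optical density misleading.

A ratio close to one, with a narrow interval and no added lag, shows that the strain tolerates this dose. A ratio consistently below one can be read directly as inhibition by the additive. Neither conclusion requires an empty-vector control or delayed addition, and a delay would shorten the period in which a small effect could emerge.

The conclusion applies to the strain as tested. Any strain carrying a tet-inducible plasmid would need its own check.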